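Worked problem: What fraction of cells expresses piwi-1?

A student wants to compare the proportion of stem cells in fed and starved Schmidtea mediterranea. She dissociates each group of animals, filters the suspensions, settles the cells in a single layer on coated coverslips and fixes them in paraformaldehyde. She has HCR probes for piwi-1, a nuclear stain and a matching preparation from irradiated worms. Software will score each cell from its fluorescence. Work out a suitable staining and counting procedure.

The usual approach is routine permeabilization followed by standard HCR. Its flaw appears in intact planarians, where interior cells can be too dim to score. We can derive whether that flaw applies by following how a count arises.

A cell is counted when probes and hairpins reach its RNA and generate enough fluorescence to cross a threshold. If p is the true positive fraction and d(z) is the chance of detecting a positive cell at depth z, then, ignoring false positives:

observed fraction = p × the average of d(z) over positive cells.

In a whole worm, overlying tissue can make d fall with depth. Proteinase K mainly improves access, whereas DEEP-Clear S1 after bleaching, for 30 minutes at 37°C, improves both access and brightness. Room-temperature probe washes raise whole-mount signal further.

Here, however, the cells are dissociated and lie in one layer. Every cell is at z ≈ 0, directly exposed to the reagents, so the depth dependence disappears. Such cells label well without S1, and the ordinary procedure is appropriate.

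1. Permeabilize the fixed cells by the routine method for cells on coverslips, and rinse in SSC buffer.
2. Prehybridize for 30 minutes at 37°C, then hybridize at 37°C using the supplier's probe concentration and time.
3. Perform the standard probe washes, and rinse in 5× SSC with 0.1% Triton X-100.
4. Equilibrate in amplification buffer, and amplify overnight at room temperature with 60 nM of each hairpin.
5. Wash, stain the nuclei and mount in Fluoromount-G. Scale S4 remains a poor choice because it abolishes HCR fluorescence.
6. Image all samples at the same settings. Set the threshold using irradiated and no-probe cells, and check several fields by eye.

With positives clearly separated from the controls, d is close to one. The estimate for each preparation is then p = positive cells ÷ all nucleated cells, and the student can compare fed and starved groups across independent preparations.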